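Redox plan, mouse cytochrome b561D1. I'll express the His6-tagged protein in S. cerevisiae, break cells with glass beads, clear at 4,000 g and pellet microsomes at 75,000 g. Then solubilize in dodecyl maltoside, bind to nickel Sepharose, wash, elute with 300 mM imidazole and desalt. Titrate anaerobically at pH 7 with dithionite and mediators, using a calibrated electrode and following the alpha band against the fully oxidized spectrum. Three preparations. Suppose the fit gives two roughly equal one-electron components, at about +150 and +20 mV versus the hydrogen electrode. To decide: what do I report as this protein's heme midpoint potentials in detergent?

The difference spectrum cancels only absorbance that stays constant, so a reducible yeast cytochrome would remain in the signal. To account for either component, however, it would have to supply about half the alpha-band change. After overexpression and nickel purification, that is unlikely, and minor carryover should cause only small shifts. Two roughly equal components also match the two hemes expected in a cytochrome b561.

The titrated sample differs from its oxidized reference in the redox state of the mediators as well. Their absorbance does not cancel exactly, but at ordinary low concentrations it contributes a broad background that a local baseline separates from the narrow alpha band.

Imidazole exposure could alter the potentials if it displaced a heme ligand, a change that electrode calibration would not correct. These hemes already have two histidine ligands, however, and desalting removes most free imidazole, so substantial persistent displacement is unlikely.

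The values to report are approximately +150 and +20 mV versus the standard hydrogen electrode, for the high- and low-potential hemes of His6-tagged mouse cytochrome b561D1 in dodecyl maltoside at pH 7. The temperature and the spread across the three preparations should accompany them.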